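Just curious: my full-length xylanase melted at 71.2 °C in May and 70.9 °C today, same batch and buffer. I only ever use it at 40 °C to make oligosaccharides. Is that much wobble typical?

Yes, that's typical. Melting temperatures measured months apart commonly differ by around 0.5 °C, and sometimes by a degree in dye-based assays. Small differences in instrument calibration, buffer pH or curve fitting easily account for your 0.3 °C.

At 40 °C you're about 30 degrees below the melt, so carry on as usual. Melting temperature says little about how much active enzyme remains, so if your digests ever slow down, an activity assay is the check to run.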